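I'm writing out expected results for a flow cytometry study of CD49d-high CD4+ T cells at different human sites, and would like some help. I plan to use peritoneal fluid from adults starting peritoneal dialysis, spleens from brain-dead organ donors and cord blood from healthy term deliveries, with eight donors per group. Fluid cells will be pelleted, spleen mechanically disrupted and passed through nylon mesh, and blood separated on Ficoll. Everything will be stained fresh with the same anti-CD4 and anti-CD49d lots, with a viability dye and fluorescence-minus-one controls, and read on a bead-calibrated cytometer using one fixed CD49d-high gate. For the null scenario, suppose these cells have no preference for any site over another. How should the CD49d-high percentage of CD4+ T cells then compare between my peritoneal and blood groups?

The gate counts CD4+ cells with abundant surface α4 integrin. That abundance depends strongly on differentiation: naive T cells carry low to intermediate levels, whereas many memory and effector cells are CD49d-high. Cord blood CD4+ cells are overwhelmingly naive, while roughly half of those circulating in adults are memory cells. With no site preference, each sample would reflect its own donor's T cell pool, so this comparison sets antigen-experienced adults against newborns. That alone could plausibly produce a severalfold difference, which calibration and a fixed gate would faithfully preserve.

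Kidney failure could also alter activation and memory frequencies throughout the body, but it would have to reduce adult CD49d-high frequencies to neonatal levels to erase the gap, which is implausible. Brain death affects only the spleen group.

Under the null, the peritoneal percentage should therefore still be substantially higher than the cord blood percentage, mimicking peritoneal enrichment. Approximate equality would be expected only against blood from comparable adults. The appropriate comparator is peripheral blood drawn from the same dialysis patients when fluid is collected, with CD3, CD45RA and CCR7 added so that CD49d can also be compared within matched memory subsets.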